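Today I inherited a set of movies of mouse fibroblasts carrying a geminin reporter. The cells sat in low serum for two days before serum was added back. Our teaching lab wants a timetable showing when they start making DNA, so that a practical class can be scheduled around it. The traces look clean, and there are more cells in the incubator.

My traces tell me when APC/C-Cdh1 shuts off, which could be too early for this timetable. Starved MCF10A cells take about another hour to show EdU incorporation, whereas cycling ones hardly lag. I can't assume that number transfers to mouse fibroblasts, so I'll measure it.

I'll film refed and cycling wells, add EdU for the final 15 minutes, and fix. After binning by time since onset, I'll find where each median rises and holds above G1 background. Then I'll add the refed delay to my onset times, counted from serum addition.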